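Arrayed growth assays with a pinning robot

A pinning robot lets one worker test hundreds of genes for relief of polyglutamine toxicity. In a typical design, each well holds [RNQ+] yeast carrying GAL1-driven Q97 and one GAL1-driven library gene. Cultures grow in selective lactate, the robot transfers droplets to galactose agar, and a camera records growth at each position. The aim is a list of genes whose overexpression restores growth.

This design needs an overnight galactose step before pinning. Otherwise both proteins first appear on the agar, where Q97 aggregates within hours, before many suppressors can act. Even Hsp104 may produce just a few colonies, easily rejected as specks. Preinduction can turn these into even patches, probably because Rnq1 seeds are gradually lost and protected cells multiply.

Build the array freshly from one [RNQ+] stock, with replicate transformants, empty vector and Hsp104. Copy it into selective 2% galactose overnight at 30°C, keeping the original growing in lactate. Equalize densities and pin tenfold dilutions of both onto selective galactose and glucose.

Score mainly the preinduced copy for reproducible, uniform growth above its vector control. Its glucose patches may differ because Q97 kills cells overnight. On the directly pinned copy, count isolated colonies, since a recurring excess over vector supports suppression. Retransform hits and verify Q97 expression.

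Evidence for preinduction is qualitative and covers few genes, so first pin the controls both ways, adjusting induction time until Hsp104 grows evenly while vector remains inhibited.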